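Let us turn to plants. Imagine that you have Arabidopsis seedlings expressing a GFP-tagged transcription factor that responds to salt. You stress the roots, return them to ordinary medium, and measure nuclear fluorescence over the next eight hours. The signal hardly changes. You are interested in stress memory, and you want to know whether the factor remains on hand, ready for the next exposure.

Ask yourselves which molecule is producing that light. GFP is hard to digest, so a cell can destroy the factor and leave its tag shining. You might expect the released tag to give itself away in the cytoplasm. In many organisms it does diffuse out, but in at least one fungus it appears to stay largely nuclear. Image a GFP-only line to learn how it behaves in your roots, and do not treat dark cytoplasm as proof.

The real test is an anti-GFP Western blot. Freeze roots at each imaging time, extract cold with protease inhibitors, and load equal protein beside untagged and GFP-only controls. Keep everything down to free GFP, about 27 kDa. Measure the unsaturated full-length band relative to loading, and divide that band by the sum of all GFP-specific bands to get the intact fraction.

If the fraction stays high, brightness is a fair guide. If it falls, follow the full-length band, using nuclear extracts for nuclear amounts. Fusions differ, so test each one before you claim that a factor remains.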